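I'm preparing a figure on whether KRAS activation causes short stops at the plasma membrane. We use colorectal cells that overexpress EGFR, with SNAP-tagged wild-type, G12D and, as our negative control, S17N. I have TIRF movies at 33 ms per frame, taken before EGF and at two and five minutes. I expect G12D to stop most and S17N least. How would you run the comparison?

Your negative control binds exchange factor unusually tightly, and your EGFR-rich cells should recruit plenty of it. Stops can come from any slow partner, and recruited SOS1 is trapped for roughly twice the share of time that BRAF is. You may therefore find S17N first, G12D second and wild-type last, probably through SOS1 binding.

First, replace the control with starved or EGFR-inhibited wild-type. Next, film SOS1 and BRAF on your existing schedule. Make a rough prediction for each variant by weighting the trapped fractions of its free, SOS1-bound and effector-bound states by the time spent in each.

In tracks of ten frames or more, score stops lasting at least five frames within a 50 nm radius, provided your precision supports that. Compare stopped time over tracked time at each time point, since wild-type can subside by five minutes.

Other groups' results are mixed, so test this explanation yourself. Look for low GTP loading and SOS1 colocalization in S17N cells, then knock down SOS1 before your legend assigns a cause.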